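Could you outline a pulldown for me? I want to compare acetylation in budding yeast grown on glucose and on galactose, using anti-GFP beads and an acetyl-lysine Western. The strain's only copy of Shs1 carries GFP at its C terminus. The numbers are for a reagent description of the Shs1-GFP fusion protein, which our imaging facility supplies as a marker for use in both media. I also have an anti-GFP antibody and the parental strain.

Pull down Shs1-GFP directly. A C-terminal tag misleads when the tagged protein stands in for native Shs1, because it gives a much weaker acetyl-lysine signal. That question calls for untagged Shs1 recovered through Cdc11-GFP. Your description is about the fusion itself, however, so whatever GFP does to the protein is part of what you should report.

1. Grow independent cultures of the fusion strain in each medium to the same mid-log density. Process the parental strain alongside them to reveal proteins that stick to the beads.
2. Harvest equal amounts of cells and lyse them cold with protease and deacetylase inhibitors. Clear the lysates and match their protein concentrations.
3. Incubate each lysate with the same volume of anti-GFP beads in the cold.
4. Give the beads three 1 mL washes in ice-cold buffer with 300 mM sodium acetate and 0.5% NP-40, then elute by heating in sample buffer.
5. Separate the eluates on paired 7.5% gels, keeping both growth conditions on each gel. Load generously, because you should expect a faint acetyl-lysine band, and include a dilution series to find the linear range.
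6. Probe one blot for acetyl-lysine and the other for GFP. Identify the full-length fusion by its size, its GFP signal and its absence from the parental lanes.
7. Subtract local background and divide the acetyl-lysine intensity at that position by the GFP intensity. If a band does not rise above background, record it as below detection.
8. Enter the glucose and galactose ratios, with their spread across cultures, in the reagent description as the relative acetylation of Shs1-GFP.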